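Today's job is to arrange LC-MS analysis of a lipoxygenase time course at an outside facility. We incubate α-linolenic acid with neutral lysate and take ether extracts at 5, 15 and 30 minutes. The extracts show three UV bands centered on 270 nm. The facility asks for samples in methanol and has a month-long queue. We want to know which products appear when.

That queue could become an accidental trapping experiment. Unlike leukotriene A4, the 15,16-epoxytriene can apparently outlast incubation and extraction, and methanol slowly converts it into a 1:1 pair of 9-methoxy-16-hydroxy artifacts. I will send extracts in dry acetonitrile under argon, for storage at −80°C, with matched methanol aliquots. I will also ask about acidic eluents, which may open the epoxide. Twin peaks of neutral mass 324 found only in methanol would indicate that epoxide survived. Since aprotic storage is unproven, I will arrange one fresh run for comparison.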